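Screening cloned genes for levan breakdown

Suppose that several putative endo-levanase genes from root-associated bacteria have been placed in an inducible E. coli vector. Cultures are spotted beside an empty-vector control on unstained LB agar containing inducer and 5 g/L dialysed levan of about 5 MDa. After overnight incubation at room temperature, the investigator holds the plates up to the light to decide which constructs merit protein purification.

Two kinds of change count as candidate positives: increased turbidity and clearing. Although breaking a polymer might be expected to reduce scattering, limited cleavage of levan can do the opposite. An active clone may form only a broad cloudy halo, whereas concentrated purified enzyme can produce a clear centre within a cloudy border. Selecting for transparency alone can thus reject excellent constructs. The physical cause of the turbidity is unproven.

Confirmation is by thin-layer chromatography. Plugs are taken under the growth and from each zone, its border, distant agar and the control, then melted at 100°C. Portions of 0.5 µL are loaded on silica with levan, fructose, sucrose, 1-kestose and nystose standards. The plate is developed twice in chloroform, methanol and water (90:65:15 by volume) in a fume hood, dipped in water-saturated butanol containing 3% urea and 1 M phosphoric acid, and heated at 120°C for 10 minutes.

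An oligosaccharide ladder absent from distant and control agar supports endo-cleavage. Because experience with these halos is limited, each new enzyme and levan combination needs this check before routine visual scoring.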